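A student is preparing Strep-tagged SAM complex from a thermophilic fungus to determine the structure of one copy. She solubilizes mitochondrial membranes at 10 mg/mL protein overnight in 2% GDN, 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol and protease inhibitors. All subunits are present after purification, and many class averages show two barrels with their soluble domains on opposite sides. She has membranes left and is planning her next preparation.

**1. Why is collecting more images a poor solution?**

The opposed barrels indicate artificial dimers, joined through exposed edge strands after extraction. That contact confounds any interpretation of the lateral gate. Rejecting the pairs computationally, or cutting them from a column peak, throws away much of her protein.

**2. What should she change?**

She should have 200 mM arginine present before the detergent goes in, and maintain it through Strep-Tactin washing and elution, working cold and checking pH. Timing matters because arginine is not known to separate existing dimers. Size exclusion can then run without it, in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN.

**3. How can she judge this additive or find another?**

She should run treated and untreated preparations on blue-native PAGE, including the final concentrates, and look for a shift toward the faster, single-complex band. Conversion will probably be partial. Heating purified protein with other additives while following unfolding and aggregation supplies further candidates. Each still needs the gel test, since stability does not reveal copy number.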